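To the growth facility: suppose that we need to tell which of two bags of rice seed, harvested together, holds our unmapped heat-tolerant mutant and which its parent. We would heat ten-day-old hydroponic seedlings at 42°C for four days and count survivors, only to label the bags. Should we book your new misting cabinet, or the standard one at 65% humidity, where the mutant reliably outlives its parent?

Unequal seed age could distort a survival test, but a shared harvest removes that concern.

Prolonged heating in unsaturated air does mix two stresses, since leaves can shed water faster than even submerged roots replace it. In young rice this probably causes many of the deaths, so a line that conserves water can pass for one with heat-resistant cells. That may well happen in your trays.

It can mislead you, though, only if you draw a conclusion about why the plants live. You are asking which bag is which, and the mutant identifies itself equally well whether it survives by retaining water or by some other means.

Book the standard cabinet and keep your established settings. Heat about 50 seedlings from each bag side by side, replenish the solution daily, allow ten days of recovery, and label the clear winner as the mutant.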